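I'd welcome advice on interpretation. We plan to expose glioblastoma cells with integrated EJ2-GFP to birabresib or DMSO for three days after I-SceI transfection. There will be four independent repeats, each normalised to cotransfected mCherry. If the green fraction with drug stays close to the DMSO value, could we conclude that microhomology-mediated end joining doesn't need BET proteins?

Your conclusion assumes that the signal means the same thing in both arms. A treatment that also influences how signal arises breaks that assumption. Drug delivery researchers face this when curcumin, for unknown reasons, dims the dye DiD in their droplets, so equal uptake can look unequal.

For you, unequal repair could look equal. Birabresib raises GFP in this line even without I-SceI, though the cause remains uncertain. That gain can cover a substantial loss of repair, so you could wrongly declare the pathway spared. Neither mCherry nor four repeats would expose it.

Put no-nuclease wells into both arms, with the same dose and three-day exposure. If drug raises their signal appreciably, call the result confounded, as subtraction is only approximate. Then use pre-cut, non-replicating plasmids, pretreating for two hours and reading at 24. Normalise to your transfection marker and to intact plasmid within each treatment before deciding whether repair is affected.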